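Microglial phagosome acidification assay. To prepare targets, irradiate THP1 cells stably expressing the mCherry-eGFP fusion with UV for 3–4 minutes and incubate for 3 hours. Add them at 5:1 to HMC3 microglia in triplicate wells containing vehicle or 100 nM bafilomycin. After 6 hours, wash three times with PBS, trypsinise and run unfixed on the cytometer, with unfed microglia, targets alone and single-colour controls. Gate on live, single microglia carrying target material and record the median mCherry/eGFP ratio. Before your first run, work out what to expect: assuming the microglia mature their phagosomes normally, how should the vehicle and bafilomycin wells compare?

The ratio depends on the two proteins responding differently to acid, so the first question is whether mCherry dims too. Its pKa is around 4.5 or below, against about 6 for eGFP. At a phagolysosomal pH near 5, eGFP loses roughly 90% of its signal while mCherry keeps most of its own and also resists proteolysis well. Hiding acidification would require similar losses in both, which is unlikely.

Handling could narrow the gap if the bafilomycin wells reacidified during washing and trypsinisation. However, bafilomycin binds tightly and reverses slowly, so a prompt run should preserve the difference, and leaving the cells unfixed preserves their pH gradients.

Bafilomycin may also reduce uptake, making surface-bound targets a larger share of the signal. The ratio largely corrects for the amount eaten, washing and trypsin remove much of the bound material, and any remainder has the low ratio already expected in those wells.

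Expect a clearly higher median mCherry/eGFP ratio with vehicle, and a lower one with bafilomycin, close to that of the UV-treated targets alone. Gate target-positive microglia on mCherry, so that cells with quenched eGFP are retained, and keep the harvested samples cold until they are run.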